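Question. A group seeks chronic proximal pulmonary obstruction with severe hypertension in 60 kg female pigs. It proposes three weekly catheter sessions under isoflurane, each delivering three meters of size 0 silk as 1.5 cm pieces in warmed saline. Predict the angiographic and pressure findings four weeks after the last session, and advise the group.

Model answer. The dose is a large total divided into tiny units. Where flowing material comes to rest depends on the size and shape of each unit, so equal totals can block quite different levels of a branching system.

These fragments will probably scatter into smaller arteries, leaving the central vessels open and pressure only mildly raised. The group might wrongly dismiss silk as ineffective.

It should cut the same three meters into twenty 15 cm strands. In 25–30 kg males, 15–30 such strands per session, flushed singly with saline, obstruct the main and lobar arteries lastingly, probably by tangling. No clot, beads or drugs are required. Weekly left, right and left treatments that spare the right cranial lobe yield a mean pressure near 50 mmHg four weeks later. That figure is unestablished in larger females, so the group should pilot this schedule, dose by hemodynamic response and confirm where the strands lodge.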